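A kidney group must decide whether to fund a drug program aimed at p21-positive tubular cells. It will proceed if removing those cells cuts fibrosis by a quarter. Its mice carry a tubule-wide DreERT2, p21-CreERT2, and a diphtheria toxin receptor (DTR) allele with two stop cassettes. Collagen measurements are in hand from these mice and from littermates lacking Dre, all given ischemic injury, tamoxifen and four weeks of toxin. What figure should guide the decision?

Start with what produces the collagen. Let F be fibrosis from ischemia and B the amount prevented by ablation. The littermates measure approximately F.

In the experimental mice, Dre also removes one stop throughout the tubules. If the remaining stop leaks, repeated toxin injures ordinary tubular cells, adding fibrosis L. Assuming the effects roughly add, these mice measure F − B + L.

The apparent fractional benefit is therefore (B − L)/F. A worthwhile target could miss the funding threshold because of L.

Mice carrying only tubular Dre and DTR share that leak and measure F + L. Subtracting the experimental mean from theirs recovers B. Run these littermates alongside both original genotypes, with identical injury, tamoxifen and toxin, and compare B/F with one quarter. Report that the new control leaves the p21 driver unmatched.

Evidence for this artifact is thin and comes from liver, so L could be negligible here. Check by giving uninjured Dre-plus-DTR mice tamoxifen, with and without toxin, and measuring tubular death and collagen before rejecting the program.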